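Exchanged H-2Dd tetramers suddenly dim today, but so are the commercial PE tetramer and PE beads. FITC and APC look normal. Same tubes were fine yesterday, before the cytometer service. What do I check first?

Check the laser that excites PE first, usually the 561 nm yellow-green, especially its delay and alignment. Dim beads put the fault in the instrument or its settings, and normal FITC and APC suggest the blue and red lasers are fine.

Run the daily QC beads, compare with the last pre-service report, and look at the other channels on that laser, such as PE-Cy7.

- If they are all dim, confirm that the laser is on, warmed up and at its usual power, then rerun the delay calibration. A wrong delay can lose most of the signal. Low signal with broad CVs after that suggests alignment, which is a job for the engineer.
- If only PE is dim, compare its voltage or gain and the selected configuration with yesterday's. Then check that the bandpass filter (typically around 585 nm) and its dichroic are in the correct slots and fully seated.
- If your machine excites PE at 488 nm, normal FITC clears the laser, so go straight to the PE filters and detector.

View the data uncompensated, in case the matrix has changed. If QC still fails, send the engineer both reports and use another cytometer, keeping your samples cold and dark. Don't just raise the voltage, because that won't restore lost resolution. Once the beads are back on target, redo compensation and carry on with the same tetramers.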